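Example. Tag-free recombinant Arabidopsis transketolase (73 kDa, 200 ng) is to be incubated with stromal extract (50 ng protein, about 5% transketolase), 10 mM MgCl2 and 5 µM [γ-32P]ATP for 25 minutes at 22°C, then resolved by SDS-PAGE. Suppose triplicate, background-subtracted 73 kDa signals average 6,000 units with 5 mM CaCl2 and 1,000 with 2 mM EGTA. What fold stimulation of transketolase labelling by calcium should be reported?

Dividing the calcium signal by the EGTA signal gives 6,000/1,000, or sixfold stimulation.

Because the recombinant protein has no tag, it will run with the transketolase already in the extract, and both could contribute to the band. However, the extract supplies only 5% of 50 ng, or 2.5 ng, against 200 ng of added protein. The native enzyme is therefore about 1.2% of the transketolase present. To supply even a tenth of the signal, it would need to be labelled roughly nine times as heavily per molecule, and there is no reason to expect that here. Both reactions also contain the same amount of it, and any phosphate it acquires is still transketolase labelling, which is the quantity requested.

The simple ratio stands without correction. Report that transketolase labelling after 25 minutes was sixfold higher with 5 mM CaCl2 than with 2 mM EGTA, and give the variation among the triplicates alongside it.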